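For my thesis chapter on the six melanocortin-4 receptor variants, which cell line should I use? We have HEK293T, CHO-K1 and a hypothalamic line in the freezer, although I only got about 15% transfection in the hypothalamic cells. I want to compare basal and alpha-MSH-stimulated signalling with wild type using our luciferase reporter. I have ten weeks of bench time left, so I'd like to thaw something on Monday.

Thaw the HEK293T. They transfect well, give strong CRE-luciferase responses and are widely used for MC4R variants, so your results will be easy to compare with published work. CHO-K1 is a good fallback if your HEK stock misbehaves. The hypothalamic line is only worth optimising if your conclusions depend on a neuronal background.

Give the cells two or three passages to recover, and use that time to test for mycoplasma and sequence-check the constructs. Spend weeks three and four optimising with wild type, then weeks five to eight collecting at least three independent experiments. That leaves two weeks spare.

Start with about 20,000 cells per well in white, poly-D-lysine-coated 96-well plates. Transfect 50 ng reporter, 5 ng Renilla and 10 ng receptor, made up to 100 ng with empty vector. In the pilot, try 1 to 30 ng receptor and choose a low dose that gives basal activity clearly above empty vector, because overexpression can hide partial defects. The next day, stimulate for four to six hours in serum-free medium with 0.1% BSA, using vehicle and tenfold steps of alpha-MSH from 1 pM to 10 µM. Freeze the peptide in single-use aliquots.

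Put wild type, empty vector and a 10 µM forskolin control on every plate. Report basal activity, EC50 and maximum response separately, since fold stimulation alone makes a constitutively active variant look impaired. Prepare all seven receptor plasmids side by side, and confirm any basal difference with a second prep, as DNA quality can mimic a phenotype.

If your constructs have an extracellular tag, run a surface ELISA alongside. Your examiners are likely to ask whether a weak variant signals poorly or simply never reaches the membrane.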